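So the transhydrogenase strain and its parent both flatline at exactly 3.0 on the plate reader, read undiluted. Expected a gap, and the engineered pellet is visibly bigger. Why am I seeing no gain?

Your plate reader is almost certainly saturated. At an absorbance of 3.0, only 0.1% of the light gets through, so different densities return the same ceiling value.

1. Mix well, dilute both cultures 1:20 and 1:40 in medium, and reread with equal well volumes. Aim for 0.1 to 0.5 after blank subtraction, diluting further if the calculated densities disagree.
2. Confirm any gap by washed dry weight from equal volumes of three cultures per strain. The bigger pellet is encouraging, but could reflect looser packing.
3. For future curves, dilute samples at each late time point. Your saturated readings cannot be recovered, but the early ones can still give growth rates.

If you kept the pellets, resuspend them to their original volumes and check today.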